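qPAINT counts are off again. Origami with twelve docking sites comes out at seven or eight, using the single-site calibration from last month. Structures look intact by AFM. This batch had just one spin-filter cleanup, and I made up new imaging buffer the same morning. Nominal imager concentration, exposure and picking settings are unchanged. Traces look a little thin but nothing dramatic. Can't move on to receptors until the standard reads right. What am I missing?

My best bet is that last month's calibration doesn't apply to the new buffer. qPAINT reads any fall in imager arrival rate as fewer sites, and a drop of 35 to 40% would explain both the count and the thin traces. I also shouldn't expect a full twelve, since staple incorporation is often only 80 to 90% and AFM won't reveal missing docking strands. About ten may be correct.

These are the causes I'd check, in order:

- The new buffer may have less imager or magnesium than intended, or a different pH. I'll remake it, check the imager stock by absorbance, and dilute in low-binding tubes with 0.05% Tween 20, pipetting at least 2 µL. Room temperature should match the calibration too.
- Events may be going undetected if the scavenger or Trolox is poor, even with unchanged settings. Fewer photons per frame or shorter bright times than last month would point there. Counts that fall between the first and second halves of the movie suggest docking-site damage, which calls for fresh scavenger and lower power.
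- This batch may have fewer accessible sites. I can image at high resolution and count them directly if the spacing allows, then refold with a larger excess of docking staples if needed.
- Leftover docking staples could bind some imager, although that's unlikely to matter with such weak binding if I washed after immobilization. A thorough chamber wash and two or three more filter rounds would settle it.

The quickest test is to image the single-site standard and this batch together in the same chamber. If the new calibration gives ten to twelve, the origami is fine and I can move on. If it still gives seven or eight, I'll compare an older batch and count the resolved sites.

For the receptors, I'll include calibration origami in every sample and use one imager master mix per session, so that daily changes cancel.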